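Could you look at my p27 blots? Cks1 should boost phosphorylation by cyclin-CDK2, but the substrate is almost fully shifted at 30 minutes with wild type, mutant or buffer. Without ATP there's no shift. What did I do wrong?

Probably nothing, except letting the reaction run too far. From your description, the shift is phosphorylation, and CDK2 alone finishes by 30 minutes, hiding any boost.

1. Dilute the kinase 3, 10 and 30-fold, and sample at 1, 3, 10 and 30 minutes. Aim for 10 to 20% shifted with buffer.
2. Compare initial rates with wild-type and mutant Cks1, preincubated in excess over kinase.
3. Blot for phospho-Thr187 and total p27, since the shift alone doesn't identify the site.

Because p27 also inhibits cyclin-CDK2 tightly, activity may collapse once it exceeds the kinase. If so, keep the original ratio and use shorter times at a lower temperature. If the rates still match, try adding Skp1-Skp2, which helps Cks1 engage p27.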